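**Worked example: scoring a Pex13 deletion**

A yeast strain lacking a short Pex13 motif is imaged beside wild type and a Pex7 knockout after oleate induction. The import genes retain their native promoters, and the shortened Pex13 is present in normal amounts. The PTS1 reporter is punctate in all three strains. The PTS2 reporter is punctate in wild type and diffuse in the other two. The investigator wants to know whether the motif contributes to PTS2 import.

Quantify the existing images and compare the strains directly. Use the PTS1 puncta to outline peroxisomes, subtract background, and divide organelle intensity by cytosolic intensity for each reporter. Summarize by independent culture, with wild type representing normal import and the knockout representing loss of PTS2 import.

Extra work is needed when a mutant looks normal, because surplus Pex7 can keep cargo moving through a damaged pathway. Such a mutant must be retested with less carrier before its motif is called dispensable. Here, the PTS2 reporter is already diffuse at native expression. The defect is in plain view, so lowering Pex7 is unnecessary and the ordinary comparison answers the question.

If the measurements bear out the images, report that the motif is required for efficient PTS2 import under these conditions. Preserved PTS1 import argues against a general failure of the peroxisome, and normal Pex13 abundance argues against simple loss of the protein. Whether Pex7 fails to enter or fails to return is a separate question that these images do not settle.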